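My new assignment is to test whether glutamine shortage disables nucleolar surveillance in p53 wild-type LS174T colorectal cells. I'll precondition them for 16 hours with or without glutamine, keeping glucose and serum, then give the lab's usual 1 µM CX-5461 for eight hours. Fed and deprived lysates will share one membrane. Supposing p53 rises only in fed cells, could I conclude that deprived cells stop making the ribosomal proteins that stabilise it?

Anyone would wonder about a failed antibody, but induced p53 on the same membrane would rule that out. The weaker link is that I'd be declaring a capacity absent after probing it at one intensity, chosen for other circumstances. Something that can't respond and something that needs more input both give background. I remember that primary T cells can show no protein labelling by UltraID with the biotin pulse that suits cell lines, possibly through competition for biotin, yet label with a larger, longer dose.

Our 1 µM is the equivalent of that pulse, though I can't assume a shared mechanism. I could end up blaming translation without having shown that the drug did its first job.

In fact, glutamine-deprived cells continue to make those ribosomal proteins, uL5 and uL18. What can fail at 1 µM, for no known reason, is the fall in pre-rRNA, and around 10 µM can restore it together with the p53 rise. So I couldn't draw that conclusion.

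I'll compare vehicle, 1, 3 and 10 µM in each medium, adding RT-qPCR for the 5′ external transcribed spacer and normalising within media. An MDM2 inhibitor should show that p53 can still accumulate. Two flat readouts will point me to the dose, and only falling pre-rRNA with flat p53 will send me to later steps.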